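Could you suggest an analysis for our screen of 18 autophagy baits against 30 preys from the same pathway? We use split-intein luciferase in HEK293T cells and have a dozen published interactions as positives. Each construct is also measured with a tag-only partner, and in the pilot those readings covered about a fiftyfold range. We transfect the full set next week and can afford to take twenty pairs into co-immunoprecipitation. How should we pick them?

Light in these wells comes from binding and from chance encounters between the tags, which increase with expression. That background can grow well short of proportionally with the product of the bait and prey tag-only signals, B × P. Dividing by the product would then waste your follow-up slots on poorly expressed non-binders.

The most valuable change is to add roughly 80 presumed negative pairs next week. Because your proteins share a pathway, pair them with unrelated proteins, covering your full range of B × P. Read everything together, including tag-only wells for the new constructs.

For the negatives alone, regress log₁₀ of the pair signal S on log₁₀(B × P) to obtain intercept α and slope β. Give each candidate the score log₁₀ S − α − β·log₁₀(B × P). Take up to twenty of the highest that exceed the negatives' 95th percentile, flagging any outside the calibrated range.

Keep some extra negatives out of the regression and confirm that their scores show no trend with expression. Use your published pairs to judge sensitivity, expecting to miss some in a single tag orientation.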